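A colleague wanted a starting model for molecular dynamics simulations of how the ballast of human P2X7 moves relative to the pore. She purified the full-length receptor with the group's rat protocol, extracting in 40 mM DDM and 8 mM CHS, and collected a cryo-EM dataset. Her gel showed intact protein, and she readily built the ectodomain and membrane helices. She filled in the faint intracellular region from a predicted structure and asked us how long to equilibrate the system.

Equilibration can wait, because the region she wants to simulate has little experimental support, and the extraction is the likely reason. Human P2X7 needs more cholesteryl hemisuccinate (CHS) than the rat receptor. At 8 mM, the cap, C-cys anchor and ballast can fade while everything else reconstructs well. Her simulations would therefore rest on a predicted ballast position, and the faint density cannot be cited as evidence of natural motion.

She should first run 3D classification, looking for classes that agree in the ectodomain and helices but differ in cytoplasmic density. If many particles lack it, she should extract fresh membranes in 40 mM DDM with about 17 mM CHS. For 50 mL, that takes 1.02 g DDM and 517 mg CHS Tris salt, sonicated until dissolved. Her column buffers can stay the same.

This concentration rests on qualitative observations, so she should check that the share of complete particles rises. She can then build the simulation model from that class.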